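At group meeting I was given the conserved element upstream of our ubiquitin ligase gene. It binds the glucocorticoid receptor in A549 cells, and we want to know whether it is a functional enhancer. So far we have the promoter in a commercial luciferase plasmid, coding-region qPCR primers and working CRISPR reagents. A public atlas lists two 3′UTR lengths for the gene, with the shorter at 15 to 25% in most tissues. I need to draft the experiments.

Those two UTR lengths change my design. An enhancer might yield more mature message by improving cleavage at a weak polyadenylation site, without adding transcription. Our plasmid's SV40 site already processes almost everything, so it could hide even a severalfold effect. The essential addition is a reporter ending at the gene's own proximal site.

1. I'll locate that site in the atlas's 3′ end reads. Usage below about 30% across most tissues suggests it is weak.

2. I'll make four native-promoter plasmids. A has SV40, B has SV40 plus the element, C has the proximal site, and D has the proximal site plus the element. C and D must lose the SV40 site completely. Their insert will be about 100 bp, keeping processing signals on both sides, since the full UTR would also affect decay.

3. I'll transfect equal molar amounts and normalize to Renilla. B/A gives the transcriptional effect. C/A and D/B give relative processing without and with the element, making (D/B)/(C/A) the processing effect. D/C goes beside it, because a falling B can raise that ratio with no gain in output.

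4. To check cleavage, I'll transfect linearized plasmids, treat the RNA with DNase and make random-primed cDNA. Read-through is qPCR signal beyond the site divided by signal inside luciferase, and it should be lower in D than in C. An actinomycin D chase and 5′ RACE will tell me whether stability or the start site changed.

5. I'll delete the genomic element and measure total mRNA and the long-to-total ratio, with and without dexamethasone. Resting cells may show little, and our coding-region primers alone would miss a switch. I won't infer more protein from a reporter gain.

Direct support comes from very few genes, so this remains a hypothesis. If I only get as far as a flat B/A, I'll record no detected transcriptional enhancement, with processing untested.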